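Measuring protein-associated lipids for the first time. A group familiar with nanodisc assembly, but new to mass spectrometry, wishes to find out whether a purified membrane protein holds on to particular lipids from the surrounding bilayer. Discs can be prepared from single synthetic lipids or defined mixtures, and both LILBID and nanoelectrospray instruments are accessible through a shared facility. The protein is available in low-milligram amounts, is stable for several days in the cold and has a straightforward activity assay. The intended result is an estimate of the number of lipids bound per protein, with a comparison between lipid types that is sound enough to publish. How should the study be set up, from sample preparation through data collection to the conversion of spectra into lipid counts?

Use LILBID to count the lipids retained on the released protein, and nanoelectrospray to identify them. Begin with DMPC, DMPG and a 1:1 mixture, since matched chains isolate the headgroup effect, or use POPC and POPG if activity requires it.

Choose a scaffold whose monomer and dimer masses avoid the protein's, and keep it the same throughout. For MSP1D1, start near 80 DMPC or 65 POPC per scaffold, with about ten scaffolds per protein. Remove detergent with beads near the transition temperature for DMPC, or on ice for POPC, then purify by the protein's tag and SEC. Confirm activity and exchange into ammonium acetate, typically 20 to 50 mM for LILBID and 200 mM for nanoelectrospray, at roughly 10 to 20 µM discs.

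Measure three independent preparations per lipid in mixed order, across the same series of laser energies. Include empty discs, delipidated protein and a daily reference sample. In LILBID the scaffold itself tends to keep less DMPG than DMPC, but similar amounts of DOPG and DOPC. Your protein may behave differently, so compare it with the empty discs and repeat with the dioleoyl pair before claiming a headgroup preference.

For each charge state, subtract the bare protein mass from the peak's centroid mass and divide by the lipid mass. Where adducts are resolved, use their intensity-weighted mean. Plot counts against energy with standard deviations, and report them as retained lipids, because they depend on activation.

The strongest evidence of preference is enrichment from a mixture relative to its measured composition. DMPC and DMPG differ by only 11 Da, so confirm this by lipid release in high-resolution nanoelectrospray, allowing for differing ionisation efficiencies.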